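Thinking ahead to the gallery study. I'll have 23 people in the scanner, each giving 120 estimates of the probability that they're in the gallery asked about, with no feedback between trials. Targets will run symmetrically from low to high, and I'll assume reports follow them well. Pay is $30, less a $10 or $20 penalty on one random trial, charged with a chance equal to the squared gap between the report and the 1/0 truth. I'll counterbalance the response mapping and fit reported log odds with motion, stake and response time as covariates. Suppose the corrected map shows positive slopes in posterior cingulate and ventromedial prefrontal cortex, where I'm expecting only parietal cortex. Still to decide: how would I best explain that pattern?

Since both regions often track value and confidence, consider what your participant experiences on each trial. She sees the evidence, forms a belief, reports it and waits. No outcome arrives, so she has no win or loss to respond to, only her expectation of a penalty.

Could that expectation mimic probability? If she reports her belief p, her chance of being penalized is p(1 − p). At 0.5 she expects to lose $2.50 or $5, depending on the stake. At either 0.1 or 0.9 she expects to lose $0.90 or $1.80. Being sure she is elsewhere pays just as well as being sure she is in the named gallery. Expected earnings are therefore U-shaped in log odds, and with symmetric targets and accurate reports they contribute essentially no linear slope. It would take a marked skew in her reports to change that, which your assumptions exclude.

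She may also feel more confident, answer sooner and drift into rest on easy trials, raising activity in these default-mode regions. But that also happens at both extremes, and you already model response time.

I would explain the pattern as posterior cingulate and ventromedial prefrontal activity tracking the subjective probability of the queried gallery, which means the signal is more widely distributed than you expected. The payment rule and confidence do not account for it. Adding absolute log odds would capture any U-shaped response and should leave the positive slopes largely intact, though those slopes won't tell you whether these regions compute the probability or receive it.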